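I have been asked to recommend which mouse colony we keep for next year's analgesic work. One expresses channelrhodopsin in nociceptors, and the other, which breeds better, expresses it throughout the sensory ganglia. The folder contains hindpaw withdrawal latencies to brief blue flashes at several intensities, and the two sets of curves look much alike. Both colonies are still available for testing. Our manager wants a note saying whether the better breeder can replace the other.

Before I retire a colony, I need to know whether the resemblance survives a change in the light's time course. Every stimulus in this folder starts abruptly, which synchronizes afferent firing and can conceal differences. Under slowly rising light, one line might withdraw reliably while individuals of the other swing between early and late responses. That would matter greatly for a drug baseline, so I will test both waveforms in each mouse.

I will clamp the source and fix the spot size, since a hand wobbles during long stimuli. Starting below 0.5 mW/mm², I will find each 50% threshold with 100 ms pulses, five at each of five intensities, then give three at each of several higher levels.

The ramp will follow I(t) = Imax × t/15, with t in seconds, and stop at withdrawal. A pilot will set Imax so that the quicker line responds in about 1–2 s, and both colonies will get that setting. Each mouse needs at least seven fully recorded ramps, counterbalanced with pulses, with two minutes or more between trials. The pilot target and rest period are only starting points.

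For each animal, I will calculate median ramp latency and the coefficient of variation, SD/mean, then compare both between colonies with mice as replicates. Nonresponses get counted and censored at 15 s. I will plot cumulative distributions for each waveform with individuals marked, and report proportions and latencies of fast and slow pulse responses, divided at the histogram trough near 75 ms.

I also need to check for drift, verify that late responders stayed illuminated, and run full ramps on opsin-negative mice to exclude heating. I will film licking and guarding between trials, because later withdrawal need not mean less pain.

The evidence for this approach is limited, and opsin desensitization could affect the outcome. Our lines may prove alike, but my recommendation will wait for both tests.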